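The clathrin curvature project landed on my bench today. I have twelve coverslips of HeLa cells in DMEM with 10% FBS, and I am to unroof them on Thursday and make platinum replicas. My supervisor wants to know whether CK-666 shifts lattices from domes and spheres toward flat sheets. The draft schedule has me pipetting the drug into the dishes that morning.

That schedule would leave lots of branched actin standing, as even 2% serum does, and shrink any shift. So I actually start on Wednesday, with roughly 18 hours in 0.1% FBS for eight coverslips. On Thursday, four get 200 µM CK-666 and four get matched DMSO, for 4 hours at that same serum level. Those are my comparison, because starving alone favors flat sheets. The remaining four stay fed. I'll tally lattices contacting branches in all the replicas, and interpret curvature once most treated lattices prove clear while controls keep their networks.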